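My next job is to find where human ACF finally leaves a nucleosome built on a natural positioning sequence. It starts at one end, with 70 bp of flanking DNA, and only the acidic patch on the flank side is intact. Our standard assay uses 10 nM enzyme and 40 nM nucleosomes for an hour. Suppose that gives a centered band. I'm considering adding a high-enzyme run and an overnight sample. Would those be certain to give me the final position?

I should add both, but no, they aren't certain to give an endpoint. Without them, I risk naming an intermediate as the product. With limiting Drosophila ACF, 601 nucleosomes with this patch arrangement can center early and move toward an end only overnight or over days. That delay is known qualitatively from one preparation. My enzyme and DNA differ, so it is a risk to test here, and I can't borrow the timing.

First, I'll run an ordinary time course with 100 nM ACF, 40 nM nucleosomes and 2 mM ATP. This matters most, because scarce enzyme prolongs intermediates. Those amounts show both phases with the fly enzyme and are a sensible starting point for mine, though they cost ten times my usual enzyme.

Second, I'll leave the standard 10 nM reaction at room temperature and sample it at about 17 hours. That tells me whether the centered band lasts under the conditions we actually use.

Third, I'll keep a no-ATP sample and wild-type nucleosomes on the same DNA for the entire incubation, since an aging reaction could shift bands too. If the no-ATP band drifts, or the wild type loses centering or falls apart, I have to fix stability before interpreting anything late.

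Fourth, I'll compare the two tests. If they disagree, if bands are still changing, or if I can't get enough enzyme for the excess run, I'll continue to about 90 hours. Even that doesn't guarantee completion, so a pattern that is still moving gets reported as unfinished.

Fifth, if I see an end-like band and need to say which end, I'll map it by H2B(S53C) cross-linking. Gel mobility won't tell me.

If both tests stay centered, I'll keep our one-hour assay. If only the asymmetric substrate moves on, and only with ATP, I'll call centering an intermediate.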